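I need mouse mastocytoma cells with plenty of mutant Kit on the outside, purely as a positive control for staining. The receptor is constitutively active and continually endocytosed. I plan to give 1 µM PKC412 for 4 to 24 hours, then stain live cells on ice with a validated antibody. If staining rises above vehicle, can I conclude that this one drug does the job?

Best answer: Relying on a single intervention is risky when a separate mechanism can produce the same outcome. One CRISPR defence, for example, still suppresses M13 phage without its DNA-destroying enzyme, because target binding suffices.

For Kit, that trouble arises when you obstruct clathrin while the receptor remains active. It can then be degraded within three hours, probably via rafts. Labs get mixed results, so anyone taking that approach should compare 50 µM Pitstop 2 alone and with 1 µg/mL filipin, checking that mature Kit is preserved.

PKC412, though, inhibits the kinase itself, which is a known way of retaining Kit at the surface. It costs you Kit signalling, which a staining control doesn't need. So yes, accept the increase, pick the time that stains best, and use PKC412 by itself.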